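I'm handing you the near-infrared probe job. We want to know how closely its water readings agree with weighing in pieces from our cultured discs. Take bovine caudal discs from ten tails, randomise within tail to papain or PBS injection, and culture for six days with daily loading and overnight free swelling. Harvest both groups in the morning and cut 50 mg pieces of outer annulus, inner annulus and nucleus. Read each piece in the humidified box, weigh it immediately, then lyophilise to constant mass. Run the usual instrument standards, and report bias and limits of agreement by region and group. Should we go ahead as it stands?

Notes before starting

The probe is a lamp as well as a detector, so my first question is whether it warms and dries what it reads. A 50 mg piece of nucleus holds roughly 40 mg of water. Losing a whole milligram would take it from 80 to about 79.6 per cent, which is small beside the spread from outer annulus to nucleus. The humidified box limits that loss, and weighing straight afterwards means the balance sees nearly the same tissue as the probe. I can let that go.

Papain will do more than lower hydration. By cutting up the matrix it can change light scattering, so a digested nucleus might read differently at the same water content. But that would be a real limitation of the probe in our discs, and reporting bias by region and group will show it. Could leftover enzyme spoil the reference? Fragments made after cutting stay in the piece and count as dry mass, hydrolysis consumes very little water, and freezing halts digestion.

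PBS and culture medium bring in salt, which stays behind on drying. At physiological strength that is under 0.4 mg per piece, and it is properly counted as solid anyway. The lyophiliser has little to remove from disc tissue except water, and any tightly bound remainder at constant mass should be too slight to alter my judgement of the probe.

Loading and overnight swelling move water around, so morning pieces will be near their wettest and may have internal gradients. That would matter if I were estimating hydration in a living animal. Here each piece is compared with itself, both groups come out at the same point in the cycle, and any mismatch between surface and interior belongs in the limits of agreement I've been asked to measure.

I'm confident the design answers the question, and ten tails should give a useful estimate. I'll go ahead as it stands.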